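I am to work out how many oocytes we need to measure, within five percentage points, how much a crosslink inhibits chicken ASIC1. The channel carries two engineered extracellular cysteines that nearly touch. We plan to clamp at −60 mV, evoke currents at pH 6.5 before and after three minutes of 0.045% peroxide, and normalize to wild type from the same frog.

Before counting cells, I notice that we credit one reaction with everything a reagent does to the mutant. If a treatment lowers a signal by two routes, the intended route gets the credit for both. Amyloid researchers meet this when an inhibitor of cluster formation on fibrils also neutralizes clusters made elsewhere, so that fibrils seem to be their source.

Our second route would be oxidation of a cysteine that never finds its partner. Wild type lacks that cysteine, so more oocytes would only tighten the error bars around an inflated number.

In mouse ENaC, peroxide can inhibit strongly through one unpaired engineered cysteine, and DTT does not undo it. For ASIC1 that is only a suspicion, so I will first run a pilot on wild type, both single mutants and the double. Extra, DTT-resistant loss in a single mutant would expose the problem. On fresh cells I will try 1 µM copper sulfate for about 40 seconds, which can link an ENaC pair without inhibiting the controls. Then I will calculate the sample size from the scatter with whichever reagent disturbs our controls least.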